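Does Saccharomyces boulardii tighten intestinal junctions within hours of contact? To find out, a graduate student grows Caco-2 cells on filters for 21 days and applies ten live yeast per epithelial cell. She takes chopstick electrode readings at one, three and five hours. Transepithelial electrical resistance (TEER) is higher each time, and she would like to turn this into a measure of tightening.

Start with what produces the signal. The meter registers any obstacle to current, so, schematically:

Observed change = epithelial change + yeast-associated change.

The last term tends to be positive for the first six hours or so, whether the yeast is benign or harmful. Surface buildup is the suspected source, but metabolism could contribute. With one measurement and two unknowns, even the sign of the epithelial change cannot be recovered. Her junctions could be loosening.

She needs a signal that depends on passage between cells. Lucifer Yellow takes that route, so she should apply it apically at 1 mg/mL alongside the yeast and follow basal fluorescence, F, hourly from zero to at least seven hours (excitation 425 nm, emission 540 nm).

Subtracting F(0) removes background. Healthy monolayers also admit some dye, so dividing by an untreated control gives:

Relative flux = 100 × [treated F(t) − F(0)] / [control F(t) − F(0)].

Tightening predicts values dependably under 100. Values above 100 point to opened junctions, provided a death assay shows intact cells. Because dye collects slowly, she should set the endpoint with a pilot run.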